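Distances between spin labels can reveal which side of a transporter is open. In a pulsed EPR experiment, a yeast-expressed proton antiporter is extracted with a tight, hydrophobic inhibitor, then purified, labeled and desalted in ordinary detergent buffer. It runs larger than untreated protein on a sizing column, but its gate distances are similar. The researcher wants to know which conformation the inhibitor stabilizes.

Dose the purified, labeled protein before freezing, starting at 100 µM inhibitor in molar excess for two hours on ice.

The reason follows from the signal. With occupancy f, the distance distribution is approximately

P(r) = f × Pbound(r) + (1 − f) × Pempty(r).

After time t in drug-free buffer, without rebinding,

f = f₀ × exp(−koff × t).

Near-irreversibility in energized membranes fixes neither the initial occupancy f₀ in an extract nor the dissociation rate koff in detergent. Thus f may approach zero, leaving only the empty distribution.

Restoring free inhibitor at concentration L drives occupancy toward

f = L / (L + Kd),

where Kd is the dissociation constant in detergent. If the gradient merely speeds binding, sufficient drug and time can fill the site without it.

Elution volume supplies no value for f. It reflects particle size, which a captured host complex can increase without oligomerization, so identify the components by gel and a yeast proteome search.

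The experimental support is slim and structural, and laboratories differ in their results. Compare distances with and without late dosing, and confirm occupancy independently.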